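## A negative recall can hide a real epitope

With Porphyromonas gingivalis, subcutaneous bacterial priming can miss a CD4 epitope whose tetramer detects T cells after oral colonization, though this rests on one observation without a priming control. A common way to screen predicted epitopes is to immunize mice with whole bacteria, recall their T cells with each peptide, and discard negatives as not naturally presented. That inference is unsafe.

## Reverse the design

The following is a workable protocol.

1. Inject pools of nine peptides subcutaneously, at 100 µg each with 25 µg LPS in incomplete Freund's adjuvant. Include adjuvant-only mice.
2. On day 12, purify CD4 cells from draining nodes and spleen. Plate 5 × 10^5 with 3 × 10^5 irradiated (2000 rads) naive splenocytes in 200 µl.
3. Recall separately with three-peptide subpools (25 µg/ml per peptide), killed bacteria (1 × 10^8 CFU equivalents), no antigen, and ConA (2.5 µg/ml).
4. Develop IFN-γ and IL-17A ELISpots after 46 hours.
5. Where both peptide and bacteria recall, immunize new mice with the positive subpool, then test single peptides and bacteria.
6. Confirm by tetramer enrichment (25 nM) in colonized versus sham mice, because passing both recalls does not guarantee a working tetramer.

## Why it works

Immunization with adjuvant expands rare specific T cells. Synthetic peptides can load directly onto MHC class II, whereas bacterial proteins generally need uptake and proteolysis, so bacterial recall tests natural processing on already expanded cells. Peptide recall alone is insufficient: cells can respond strongly to peptide yet ignore bacteria.

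Bacterial priming may spread the response over too many epitopes to detect each one. Alternatively, it may simply be weak because of dose, route or lack of adjuvant, in which case better priming might also work. Peptide priming sidesteps either problem.

## Checking an existing screen

Add killed-bacteria recall wells for bacteria-primed and sham mice, and improve the priming if the groups do not differ. If bacterial recall is strong but peptides are negative, try peptide priming before discarding them.

## Scope and default

The miss is known for one gingipain epitope presented by I-Ab in C57BL/6 mice. It concerns subcutaneous bacterial priming read by peptide recall, since repeated oral exposure does prime cells detectable by tetramer. Other pathogens and MHC alleles are untested, so treat negatives there as unresolved.

By default, prime with peptides, recall with peptides and killed bacteria side by side, and advance candidates that pass both.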